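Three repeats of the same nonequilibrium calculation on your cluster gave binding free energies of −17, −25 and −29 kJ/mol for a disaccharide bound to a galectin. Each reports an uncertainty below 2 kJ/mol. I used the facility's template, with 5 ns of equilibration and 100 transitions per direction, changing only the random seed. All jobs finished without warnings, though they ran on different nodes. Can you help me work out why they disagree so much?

Most likely each repeat sampled a different bound state. Galectin sites are shallow, and 5 ns is short for sugar poses, glycosidic torsions and bridging waters to equilibrate. Each error bar only reflects what that run saw, and the different nodes shouldn't matter.

Compare the repeats leg by leg to locate the spread, then check these in order:

1. Look for differences between the bound trajectories in galactose stacking on the conserved tryptophan, hydrogen bonds to histidine and arginine, and glycosidic torsions. If they differ, extend the end states to 30 to 50 ns, discard the first 10, and spread snapshots over the rest.
2. Plot forward and sign-reversed backward work for each repeat. Good overlap with different answers points back to end-state sampling. Little overlap means the switches are too fast, so try 500 ps to 1 ns before adding more.
3. Compare the restraints, if the template picks them automatically. Each repeat needs its own matching correction, and anchors on the mobile sugar ring converge poorly. Use one set linking the galactose ring to stable backbone atoms.

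If the spread survives those changes, try lambda windows with Hamiltonian replica exchange. For now, quote about −24 kJ/mol with a standard error of 3.5 from the three repeats, and use five next time for a more reliable uncertainty.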